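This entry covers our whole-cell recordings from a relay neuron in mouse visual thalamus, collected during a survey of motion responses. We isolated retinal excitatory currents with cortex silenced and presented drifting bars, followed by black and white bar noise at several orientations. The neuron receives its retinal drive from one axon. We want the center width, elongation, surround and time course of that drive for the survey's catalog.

With one axon supplying the current, the postsynaptic map already describes an individual input. Such maps mislead when many overlapping afferents are summed, concealing differences in size, orientation or surround that can create direction selectivity. Each afferent then needs its own map. Nothing is pooled across afferents here, so follow the standard analysis.

1. Average the current after bar onset at each position in 20 ms bins, keeping black and white bars separate so that opposite responses do not cancel.
2. Compare maps from the two halves of the recording, because weak flanks are easily confused with noise.
3. Take the time course from the central position, where the signal is strongest.
4. Measure width at half maximum at the time of peak response, so that catalog entries share one definition.
5. Read surround strength, extent and delay from the flanks, where the center contributes least.
6. Repeat for the other bar orientations, since one width cannot distinguish a large field from an elongated one.

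Enter these values as the receptive field of the retinal input.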